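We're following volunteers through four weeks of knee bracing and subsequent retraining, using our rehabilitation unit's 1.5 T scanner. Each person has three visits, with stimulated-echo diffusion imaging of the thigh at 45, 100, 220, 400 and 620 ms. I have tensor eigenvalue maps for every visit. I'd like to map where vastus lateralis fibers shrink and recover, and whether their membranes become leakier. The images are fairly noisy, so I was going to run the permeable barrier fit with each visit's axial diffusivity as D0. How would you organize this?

A quick run on those settings would probably make the fibers too thin and the membranes too leaky, and it could turn a change in axial diffusivity (AD) into an apparent membrane change. The free diffusivity D0 that suits radial data tends to lie below AD. Overstating it by about a fifth can take a few tens of micrometers off diameter. Understating it can do even more damage, so measure the correction.

1. For every person and visit, pool radial diffusivity across the vastus lateralis at each diffusion time. Fit this curve with D0, membrane time scale τ and membrane density ζ all unconstrained.
2. Express each D0 as a fraction of AD averaged over your four longest times. About 0.9 is expected in healthy legs, but that figure is unconfirmed by histology and may not hold for your scanner or for disuse.
3. Check whether the fraction drifts between visits. If it is stable, set each scan's D0 to the cohort fraction times that scan's mean AD. Otherwise, calibrate each visit separately.
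4. Choose τ limits that cover the regional estimates from all visits. The healthy range of 350–750 ms is only a starting point. These limits steady the maps but cannot rescue diameter from a wrong D0.
5. Generate 100 random dictionaries of 1,000 curves, with ζ spanning 0.1–3 and independent noise matched to your images. Take each voxel's median best match, with diameter given by 2√(D0·τ)/ζ.
6. Repeat with D0 10% higher and 10% lower. Crowding at the lower τ limit suggests too high a D0, and crowding at the upper limit suggests the reverse.
7. Set your histograms beside those from random parameters, which also resemble real muscle, and see whether the regional free fits show the same time course.

Make diameter change your outcome. These fits cannot answer the leakiness question, because permeability, √(D0/(4τ)), follows AD and your limits by construction.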